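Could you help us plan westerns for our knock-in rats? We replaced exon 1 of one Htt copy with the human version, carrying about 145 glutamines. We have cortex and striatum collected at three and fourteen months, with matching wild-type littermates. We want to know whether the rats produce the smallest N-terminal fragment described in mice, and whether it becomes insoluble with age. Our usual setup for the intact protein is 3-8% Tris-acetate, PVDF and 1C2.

Change the antibody and membrane first. Your setup can display intact huntingtin well while missing endogenous exon 1-sized protein. A long repeat does not guarantee recognition by 1C2, and the fragment can disappear on PVDF. I would proceed as follows.

1. Verify from your allele sequence that the human segment just after the proline-rich region is present, because mEM48 binds there.
2. Obtain brain from an exon 1 transgenic mouse with close to 145 glutamines. Add young Q140 knock-in mouse cortex as a sensitivity control, since the transgenic will be far brighter than your rats.
3. Disrupt all tissues by sonication in RIPA containing protease inhibitors. Load whole lysate so that you do not discard aggregates in a pellet.
4. Run both ages, their wild-type littermates and the mouse controls together on 4-12% Tris-glycine.
5. Blot the entire gel, including the stacking region, onto nitrocellulose.
6. Incubate with mEM48, initially at 1:50, and adjust using the positive and negative lanes.
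7. Find the band that aligns with the transgenic fragment, probably near 50 kDa. On your Tris-acetate gels it could sit near 100 kDa instead. Require its absence from wild type, remembering that IgG heavy chain can give background at 50 kDa.
8. Compare that band with the stacking-region signal at each age. If rats resemble mice, the soluble form will be clearest in young animals and will shift into aggregates first in striatum.

Describe a matching band as exon 1-sized. A full-length allele can generate it through cleavage or incomplete splicing, and comigration does not map its end.

This guidance comes from limited mouse work on which laboratories do not fully agree. Before committing your rat samples, run a pilot with both antibodies on both membranes to see whether it holds for you.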